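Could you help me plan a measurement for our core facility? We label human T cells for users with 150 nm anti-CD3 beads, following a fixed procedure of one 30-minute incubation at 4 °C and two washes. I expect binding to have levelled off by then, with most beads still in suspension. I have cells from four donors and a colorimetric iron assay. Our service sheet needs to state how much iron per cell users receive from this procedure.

Most people would first run the procedure as written and assay the washed cells, and that is exactly what you should do.

The trouble with single incubations comes when their result is presented as the most a cell can hold. With at least one bead product of this size, T cells can plateau at a third to a half of their attainable load amid plenty of free beads. Finding that upper limit takes added beads until loading is flat. Your sheet describes what a one-step procedure delivers, however, and further rounds would measure a preparation your users never receive.

Label replicate tubes from each donor with your normal dose, volume, timing and mixing. Carry antigen-negative cells through alongside them to show how much signal comes from background binding and pelleted aggregates. Wash as usual, count the recovered cells, and read iron against bead standards made up with unlabelled cells. Divide by the cell count.

Put the mean, the donor range and the background on the sheet, described as the iron delivered by your standard procedure.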